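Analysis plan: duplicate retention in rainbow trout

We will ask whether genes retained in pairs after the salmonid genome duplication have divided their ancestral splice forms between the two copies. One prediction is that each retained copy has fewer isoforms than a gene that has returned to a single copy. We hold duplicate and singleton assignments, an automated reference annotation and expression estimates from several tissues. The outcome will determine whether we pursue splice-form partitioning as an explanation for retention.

A limit on transcripts retained by the annotation could flatten the predicted difference and lead us to abandon the hypothesis wrongly. Counts end at ten in Ensembl's release 112 for Atlantic salmon, where a technical cause is suspected but unverified.

We will therefore begin by tabulating transcripts per gene in the unfiltered trout annotation. An abrupt end at a low or round number, especially with an excess of genes, will be treated as a ceiling and checked against any available long reads. A smoothly dwindling tail will trigger no exclusions.

Counts at a ceiling will be regarded as minimums and labelled accordingly in figures. We will report their frequency among duplicates and singletons, then omit them from both means. Omission depresses the means, restricts them to genes below the ceiling and is not known to lessen bias.

Identically filtered classes will be compared by an expression-stratified permutation Wilcoxon test, with ceiling genes first omitted and then tied highest. Should the conclusions conflict, we will record the prediction as unresolved. Even agreement will concern annotated isoforms only.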